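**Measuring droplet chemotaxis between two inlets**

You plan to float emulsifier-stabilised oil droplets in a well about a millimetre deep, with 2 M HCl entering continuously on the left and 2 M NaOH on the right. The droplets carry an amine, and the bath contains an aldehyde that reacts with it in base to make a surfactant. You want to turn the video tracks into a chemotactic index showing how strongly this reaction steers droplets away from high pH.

Acid and base feeds can move droplets without any help from the reaction. In at least one emulsion of this kind, two counter-rotating vortices appear with either precursor missing, whereas clustering needs both precursors and base. An index built from raw tracks can therefore measure the background current. Swapping the inlets will not expose this, because the vortices turn away from the base on either side.

**What to do**

1. Fix the depth, feed concentrations and pumping rates.
2. Film the complete mixture, a run without amine, and a run without aldehyde.
3. For each, record the flow pattern, average the velocities over 120 s, and calculate your index.
4. Score clustering separately from all three measures.

**Reading the result**

If circulation survives without the product, the reaction does not explain the pattern, although it could still alter the speed. If motion stops or slows markedly in both omissions, the product contributes. A change in just one implicates that precursor. Report as reaction-driven chemotaxis only the directed movement that disappears or clearly weakens in both omission runs.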